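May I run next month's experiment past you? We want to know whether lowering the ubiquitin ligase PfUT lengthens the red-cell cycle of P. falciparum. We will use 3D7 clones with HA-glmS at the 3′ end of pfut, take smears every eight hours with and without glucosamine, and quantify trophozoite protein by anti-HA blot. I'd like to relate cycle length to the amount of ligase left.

Comparing HA bands within a clone treats the untreated culture as normal, and at pfut it is not. The cassette more than doubles the ligase, so glucosamine brings it down only to roughly three quarters of the 3D7 amount. Expect untreated clones to grow slowly and treatment to help. That recovery is partial, so excess ligase may not account for the entire defect.

Run untagged 3D7 beside the clones, all with and without 5 mM glucosamine. Continue your smears through three cycles, since the treatment's effect on timing may not appear in the first, and verify that 3D7 keeps its usual pace.

At about 120 hours, collect trophozoites matched by appearance. Probe with an antibody against PfUT itself and normalise to tubulin. Multiply the starting ratio (untreated clone/untreated 3D7) by the surviving fraction (treated clone/untreated clone), and report all three values.

Plot cycle length against these parent-based protein levels. To learn what a real shortage of PfUT does, use a stronger depletion system or delete the gene conditionally.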